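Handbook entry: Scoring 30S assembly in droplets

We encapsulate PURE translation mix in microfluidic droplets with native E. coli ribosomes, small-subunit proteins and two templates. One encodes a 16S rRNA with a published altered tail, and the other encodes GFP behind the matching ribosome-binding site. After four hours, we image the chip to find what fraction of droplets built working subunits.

Usually every glowing droplet is scored positive, but native ribosomes may also translate this GFP.

1. Make droplets containing only native ribosomes, and divide this reporter's blank-corrected brightness by a normal reporter's. You need your own figure because labs disagree, with leak ranging from undetectable to about 10%.
2. If it leaks, consider complementing both the standard strong Shine–Dalgarno (SD) sequence and the 16S anti-SD. This weakens native pairing and can reach background, around 2%.
3. Retest before setting thresholds. Only native ribosomes need ignore GFP, since new subunits reading other messages create no false positives.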